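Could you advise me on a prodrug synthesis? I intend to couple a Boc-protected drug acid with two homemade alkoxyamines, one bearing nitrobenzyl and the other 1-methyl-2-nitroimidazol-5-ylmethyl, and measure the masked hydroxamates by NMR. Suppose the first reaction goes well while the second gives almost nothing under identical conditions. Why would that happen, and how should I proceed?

Bench experience shows that the nitroimidazole alkoxyamine is unstable. Whether it decomposes unaided or is damaged by hydrazine during preparation is unresolved.

Bypass it by making the hydroxamic acid, keeping the other nitrogens protected. Deprotonate with sodium hydride (1.5 equivalents) in dry DMF at −5 °C, add the chloromethyl nitroimidazole (1.1 equivalents), and allow 18 hours at room temperature. Never heat this mixture, which can run away. Although not tested against coupling, this gives around 70–85% with di-Boc panobinostat. Start with a small portion of your scaffold.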